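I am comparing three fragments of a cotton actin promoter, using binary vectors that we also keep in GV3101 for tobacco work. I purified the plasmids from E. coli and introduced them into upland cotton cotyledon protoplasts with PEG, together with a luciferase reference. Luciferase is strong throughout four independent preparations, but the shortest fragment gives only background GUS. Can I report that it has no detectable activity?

Divide GUS by luciferase for each sample, compare with the promoterless control across your four preparations, and report no detectable activity if they still match. Weak fragments can be missed when Agrobacterium delivers them into cotton cotyledons, where GV3101 gives roughly a tenth of the signal of LBA4404. You delivered purified DNA with PEG, so the strain in your freezer played no part, and the strong reference confirms uptake. Go ahead, stating that the conclusion applies to protoplasts under these conditions.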